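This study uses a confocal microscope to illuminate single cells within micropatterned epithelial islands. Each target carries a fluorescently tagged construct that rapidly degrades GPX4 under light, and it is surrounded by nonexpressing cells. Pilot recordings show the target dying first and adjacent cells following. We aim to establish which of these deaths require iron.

A quick test with deferoxamine alone could wrongly label the target's death iron independent. This chelator crosses membranes poorly and can spare adjacent cells while the target still dies, probably using intracellular iron. Hours of preincubation cannot be counted on to help.

The primary comparison will therefore be 100 µM 2,2′-bipyridyl, which is membrane permeable, against 0.1% DMSO. Treatment will begin 45 minutes before illumination, a provisional interval, and continue throughout. Separate islands will receive 100 µM deferoxamine to probe spread.

We will label targets before their fluorescent tag is degraded. Percent death over time and the area under that curve will be calculated separately for targets and neighbors, since island totals would disguise blocked spread as partial rescue.

Protection of targets by bipyridyl will support iron dependence, provided GPX4 is still degraded and pretreatment with 4 µM ferrostatin-1 also protects. Unlit bipyridyl islands and an illuminated construct lacking the degron will control for toxicity. Because evidence is sparse and laboratories disagree, we will verify the chelator difference on our own islands.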